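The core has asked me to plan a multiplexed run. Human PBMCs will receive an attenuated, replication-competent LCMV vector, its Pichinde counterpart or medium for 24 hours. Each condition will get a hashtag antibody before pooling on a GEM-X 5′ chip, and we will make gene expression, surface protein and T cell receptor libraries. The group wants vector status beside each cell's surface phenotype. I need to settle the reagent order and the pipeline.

Do I need extra primers for two viruses without poly(A) tails? No, because hashing leaves the oligo-dT step unchanged, and that step already recovers RNA from both. I'll keep the supplied primer and budget at least 30,000 gene expression reads per cell. The real change belongs in the reference, which needs each vector's NP, GP, L, Z and transgene coding sequences annotated as genes. After demultiplexing, I'll flag cells with any vector count. Pooled cells share ambient RNA, so I'll raise that threshold if empty droplets or lymphocytes show appreciable background.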